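Immunologists measure early STAT6 phosphorylation to rank donors by how well their B cells respond to IL-13. A truncated receptor can trigger that signal yet inhibit what follows, so poor responders may rank highly. Measuring more precisely is unlikely to help, because replication cannot expose a failure lying beyond the step observed.

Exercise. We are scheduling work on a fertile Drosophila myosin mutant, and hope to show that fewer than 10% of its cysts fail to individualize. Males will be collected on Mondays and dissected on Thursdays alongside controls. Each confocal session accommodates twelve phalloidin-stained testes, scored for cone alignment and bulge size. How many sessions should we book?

Solution. The schedule repeats an intermediate measurement, so it inherits the donor ranking's blind spot. Cone travel is the early signal, and separation into clean spermatids is the later response. Extra sessions could merely tighten an underestimate of failure.

No number will suffice, because even fertile males with aligned cones and large bulges can have half their cysts fail. Book electron microscopy, and assess mature cysts separately for membrane enclosure and cytoplasm clearance. With no failures among n independent cysts, the 95% upper bound is about 3/n, so thirty clean cysts only just reach 10%. Clustering within males makes that optimistic. Plan on more than thirty per genotype, from several males, counting each cyst once.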